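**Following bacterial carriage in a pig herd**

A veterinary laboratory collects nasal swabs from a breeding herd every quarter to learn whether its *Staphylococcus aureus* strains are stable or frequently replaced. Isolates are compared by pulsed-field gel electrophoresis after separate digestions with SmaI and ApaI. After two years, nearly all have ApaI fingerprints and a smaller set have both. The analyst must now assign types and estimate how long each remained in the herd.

Restricting analysis to complete records assumes that failures are scattered among strains. When resistance to digestion is inherited, that rule removes whole lineages. Losing a dominant resident makes carriage appear briefer and the population more diverse. Livestock-associated *S. aureus* ST398 resists SmaI, much as some *Listeria innocua* clones fail with ApaI while typing well with AscI.

Begin by clustering every isolate on the enzyme that works throughout, here ApaI. Repeat each failed SmaI digest once from a fresh plug, including a control known to cut with SmaI. If the control succeeds and the plug digests only with ApaI, define the type as its ApaI pattern plus "SmaI non-typeable". Keep this category distinct from "not tested", and retain it in all calculations.

The share affected cannot be predicted from other collections, so tabulate failures by type and gel. Failure that accompanies a type across gels suggests a strain property. It does not prove that the isolates are identical, so sequence representatives from different dates and identify which duration estimates depend on one enzyme.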